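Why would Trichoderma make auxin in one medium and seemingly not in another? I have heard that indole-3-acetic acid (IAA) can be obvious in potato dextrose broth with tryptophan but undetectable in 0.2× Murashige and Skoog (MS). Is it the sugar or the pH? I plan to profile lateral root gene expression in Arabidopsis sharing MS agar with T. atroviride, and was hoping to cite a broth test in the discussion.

**Accepted answer**

The medium does cause the difference in detection, but how it does so is unsettled. Sugar or pH might affect synthesis, or there may just be less fungus in dilute MS. Weighing dried mycelium would help you examine the growth explanation.

You don't need the cause to act. The mismatch occurs in some strains, including one of your species, and persists with 10 mM tryptophan. Those strains nevertheless stimulate lateral roots on MS agar, so branching genes plus a broth positive won't demonstrate that fungal IAA is responsible.

Grow your own strain in the two liquids side by side, omitting tryptophan from half the flasks. Compare extracts with an IAA standard by thin-layer chromatography, looking for the same migration, the same colour and a need for tryptophan. Try them on DR5::GUS seedlings too, and make sure you can retrieve IAA added to MS.

Whatever the flasks show, quantify IAA in the co-culture by mass spectrometry. If your strain is positive only in broth, drop that test from your account of the expression data.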